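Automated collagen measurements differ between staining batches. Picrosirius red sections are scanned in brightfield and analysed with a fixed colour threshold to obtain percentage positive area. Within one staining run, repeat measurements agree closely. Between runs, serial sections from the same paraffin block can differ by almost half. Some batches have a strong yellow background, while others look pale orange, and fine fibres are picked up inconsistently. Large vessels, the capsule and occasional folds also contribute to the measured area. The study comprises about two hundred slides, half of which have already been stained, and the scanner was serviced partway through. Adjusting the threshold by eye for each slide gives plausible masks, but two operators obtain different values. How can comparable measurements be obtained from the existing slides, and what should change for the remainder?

Replace the fixed colour threshold with one calibrated per batch, because staining variation, particularly in the picric acid background, is probably the main problem. First rescan a few early slides to check the scanner. If their values shift, rescan everything with locked settings and fresh white calibration.

Convert images to optical density and separate red from yellow by colour deconvolution in QuPath or Fiji. Set each batch's threshold so that serial sections from shared blocks agree, then lock it. Exclude capsule, folds and large vessels by written rules, blind to group, and divide by the remaining tissue area. Validate on other blocks spanning low to high fibrosis, and include batch in the statistical model.

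If disagreement persists, try a pixel classifier trained across batches, or polarised imaging at fixed settings, which largely ignores the yellow background. Neither recovers unstained fibres, so recut weak batches, and do the same wherever batch coincides with experimental group.

For the remainder, use one section thickness and one stain lot, with 60 minutes in 0.1% Sirius red in saturated picric acid, two timed rinses in 0.5% acetic acid and three quick changes of absolute ethanol. Time these closely, because water and dilute alcohol strip the yellow. Randomise groups across runs and include the same reference blocks in each, repeating runs that miss a preset tolerance, such as 15%.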